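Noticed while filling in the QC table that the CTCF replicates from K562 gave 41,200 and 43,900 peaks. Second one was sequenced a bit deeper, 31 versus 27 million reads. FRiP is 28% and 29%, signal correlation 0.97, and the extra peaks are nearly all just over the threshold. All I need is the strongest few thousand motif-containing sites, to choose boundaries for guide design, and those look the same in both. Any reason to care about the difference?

No, those replicates agree very well. A 7% difference in peak count is unremarkable with 15% more reads, since extra depth nudges marginal sites over the threshold. The strong sites you need are unaffected, so record both counts and move on without downsampling or resequencing.

For choosing the guides, I'd do this:

1. Take peaks present in both replicates, remove blacklist regions, and rank by enrichment over input, which helps allow for the amplified regions in K562.
2. Keep those with a good CTCF motif (JASPAR MA0139) within about 50 bp of the summit, and record its orientation.
3. Check them against public K562 RAD21 ChIP-seq and Hi-C or Micro-C. A strong CTCF peak isn't necessarily a boundary, so favor sites with cohesin, an insulation dip and a convergent loop partner.
4. Aim for two or three specific guides per site, cutting within the core motif. If no PAM is suitable, delete the motif with a flanking pair. dCas9 placed over the motif is a good alternative when you want to block binding without cutting, whereas KRAB can confound the result by silencing nearby elements.

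Look for neighboring CTCF sites before ordering, because boundaries often have several and losing one may do little. Check your ChIP reads for variants under each guide too. K562 is roughly triploid, so you'll often have three or more alleles to edit, and it's worth confirming loss of binding by ChIP-qPCR.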